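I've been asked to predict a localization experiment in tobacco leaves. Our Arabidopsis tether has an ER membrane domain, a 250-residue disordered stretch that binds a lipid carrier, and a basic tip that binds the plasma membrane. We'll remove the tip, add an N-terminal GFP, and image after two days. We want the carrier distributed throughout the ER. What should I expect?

I'm assuming that everything I keep will work without the piece I discard. But parts prop each other up, and an unnoticed second loss gets charged to the first. I remember that swapping one cysteine in the enzyme AMPK also removes a phosphate needed for normal drug responses, possibly by preventing an oxidation.

My tip could be restraining that disordered stretch too. If so, I'd get faint signal or clumps, and might mistake any later phenotype for an effect of moving the carrier. Yeast Ist2 can mislocalize and apparently aggregate without its plasma membrane anchor, and recovers with a substitute, as though both ends need holding. Labs don't all agree, so for a plant protein I can only suspect it.

I'll compare truncated and full-length proteins with an ER marker, looking for a continuous network and nuclear outline. If stray puncta keep appearing, I'll graft just the carrier-binding region onto an ER resident, starting with about 40 spacer residues. That's untested, so I'll verify its location, and check recruitment against a binding-site mutant.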